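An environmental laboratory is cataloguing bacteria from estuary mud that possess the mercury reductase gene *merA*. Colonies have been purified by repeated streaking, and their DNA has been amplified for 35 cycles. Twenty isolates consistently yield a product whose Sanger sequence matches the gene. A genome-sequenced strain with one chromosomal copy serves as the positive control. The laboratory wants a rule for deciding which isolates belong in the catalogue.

PCR product grows exponentially and then plateaus, so starting amounts a millionfold apart can both give bands with identical sequences. Because traces can also persist through repeated streaking, the rule must recover the starting amount per genome.

In qPCR, N initial copies reach a threshold T when N × E^Cq = T. Taking logarithms shows that Cq against log10 N has slope −1/log10 E. A dilution series therefore gives E = 10^(−1/slope).

At a shared threshold, N_isolate/N_control = E^ΔCq, where ΔCq is the control's Cq minus the isolate's. For a single-copy chromosomal gene, this ratio compares genome numbers. Dividing the two ratios gives

R = E_merA^ΔCq_merA / E_reference^ΔCq_reference.

Since the control has one copy, R estimates copies per genome. A value near 1 or above supports cataloguing. A value of 0.001 means one copy per thousand genomes, which is only a trace. Intermediate values call for assays of separate colonies.

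Measure both genes in replicate with equal DNA inputs, melting curves, a noncarrier and an extraction blank. The practical boundaries are little tested, so confirm representative calls by genome sequencing.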